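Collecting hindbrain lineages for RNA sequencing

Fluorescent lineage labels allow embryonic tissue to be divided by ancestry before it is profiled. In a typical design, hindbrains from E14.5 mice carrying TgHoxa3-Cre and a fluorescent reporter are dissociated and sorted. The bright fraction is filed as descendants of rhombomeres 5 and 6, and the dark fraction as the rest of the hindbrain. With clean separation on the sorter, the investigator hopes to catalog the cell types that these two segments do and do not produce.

A sorted fraction represents the domain in which Cre acted. For TgHoxa3-Cre, that domain comprises r5 and rostral r6. Descendants of caudal r6 enter the dark tube, and any cell type made only there will appear to originate outside both segments. Neither stricter gating nor deeper sequencing corrects this error. The catalog should instead be built on MafB-Cre, whose domain includes r6 in full.

First, breed MafB-Cre, TgHoxa3-Cre and the r3/r5 driver Egr2-Cre to a single reporter strain in separate matings. A shared reporter prevents differences in reporter sensitivity from being mistaken for differences in territory.

Second, section some embryos from each mating at around E11.5, since dissociation destroys positional information. Take the posterior limit of the Egr2-Cre r5 band as the start of r6, and establish how far each remaining domain continues. No cell type should be excluded until full coverage is confirmed.

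Third, validate each cell type of interest in sections with an identifying marker. Its labeled fraction is the number of cells carrying both marker and reporter divided by the number carrying the marker, calculated per driver and animal.

Fourth, classify the patterns.

| MafB-Cre | TgHoxa3-Cre | Egr2-Cre | Inferred source |
|---|---|---|---|
| Labeled | Labeled | Labeled | r5 |
| Labeled | Labeled | Unlabeled | Rostral r6 |
| Labeled | Unlabeled | Unlabeled | Probably caudal r6 |
| Unlabeled | Unlabeled | Either | Outside r5/r6 |

A partly labeled type may have several sources, or recombination may be mosaic.

Finally, examine candidate types for ongoing Cre expression. Microglia and certain differentiated neurons express MafB and can reach the bright tube regardless of origin. Because the caudal r6 category is inferred by subtraction and has limited supporting evidence, important assignments should be tested by deleting a gene the cells depend on with each driver.

Existing TgHoxa3-Cre libraries remain useful if they are annotated as covering r5 and rostral r6.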